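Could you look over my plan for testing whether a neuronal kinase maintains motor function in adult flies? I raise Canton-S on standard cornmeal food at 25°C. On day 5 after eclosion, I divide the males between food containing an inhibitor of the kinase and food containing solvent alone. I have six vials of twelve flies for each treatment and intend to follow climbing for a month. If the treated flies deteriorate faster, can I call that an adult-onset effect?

Yes, you can, and your rearing conditions can stay as they are.

That claim becomes doubtful when animals develop with a harmful transgene that is supposedly switched off. Trimethoprim-stabilized Gal80-DD, for example, lets considerable nSyb-Gal4 activity through at 25°C, so RNAi may injure neurons before adulthood. Such crosses need 18°C as well as 1 mM trimethoprim until eclosion, followed by checks for early defects. Your flies are wild type and receive their first dose on day 5, so the treatment cannot have touched their development.

Assign the males at random, and record climbing just before dosing. Keep both groups at 25°C with equal solvent concentrations and the same schedule of food changes. Test weekly at a fixed hour with the labels hidden, and confirm that the inhibitor does not put the flies off their food. Compare the trajectories using vials as replicates.

A steeper decline with inhibitor is an effect of adult exposure. Attributing it to this kinase in neurons needs separate evidence, since a fed compound can reach other tissues and targets.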